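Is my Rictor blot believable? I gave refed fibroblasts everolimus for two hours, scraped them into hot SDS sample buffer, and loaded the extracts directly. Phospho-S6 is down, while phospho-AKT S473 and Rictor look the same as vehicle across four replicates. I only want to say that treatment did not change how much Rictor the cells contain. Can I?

Yes. A short everolimus treatment can lower Rictor despite steady phospho-AKT when you measure the Rictor that comes down with immunoprecipitated mTOR. That measurement depends on the complex surviving lysis and washing. You loaded whole-cell SDS extracts, so your band includes Rictor whether or not it was bound to anything.

Analyze it the ordinary way. Check that the signal is in the linear range, normalize to total protein in the lane, and give the drug-to-vehicle ratio with its confidence interval. You can then report no detectable change in Rictor abundance.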